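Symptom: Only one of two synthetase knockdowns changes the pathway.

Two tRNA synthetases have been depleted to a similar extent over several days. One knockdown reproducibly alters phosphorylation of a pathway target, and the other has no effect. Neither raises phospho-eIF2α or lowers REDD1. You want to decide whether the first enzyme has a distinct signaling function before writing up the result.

Measure protein synthesis in both knockdowns when the phenotype is present. Equally depleted synthetases can leave translation intact or cut it by more than half, and these markers, which are not rates, may look identical either way. The evidence covers few enzymes, so test each of yours.

Pulse for two hours with [³⁵S]methionine/cysteine in medium with full nutrients and serum. Define background with 100 µM cycloheximide added 30 minutes earlier. Normalize acid-precipitable counts to protein or cell number, subtract background, and divide by the similarly corrected non-targeting value. If the pathway controls translation, also deplete its core component to estimate its contribution.

If only the first knockdown lowers synthesis, the second is no evidence of specificity. Bracket any deficit with cycloheximide for the entire depletion period, changing drug and medium daily, then confirm with lactimidomycin. Report phosphorylated target, total target, and their ratio. Reproducing the phenotype means that reduced translation could account for it. Failing to reproduce it leaves both selective regulator loss and a non-translational function open.

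If you cannot label, state that the markers were unchanged and synthesis was not measured. Do not call a severe defect unlikely.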